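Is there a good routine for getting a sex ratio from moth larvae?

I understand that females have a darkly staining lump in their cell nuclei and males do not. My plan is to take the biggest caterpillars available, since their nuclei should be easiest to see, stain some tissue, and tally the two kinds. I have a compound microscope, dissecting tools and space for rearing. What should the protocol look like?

The most useful change is to choose young larvae, around the third instar. The lump is sex chromatin, made of W chromosome copies, and bigger nuclei do not guarantee a bigger lump. Female *Lobesia botrana* show it clearly in the third instar, yet it is tiny or absent in their highly polyploid fifth-instar nuclei. Your tally could count such females as males on flawless slides.

Other moths, including *Cydia pomonella*, keep a large body. These descriptions are qualitative and come from one colony or population per species, so check your own animals as follows.

1. Confirm that your species has a W chromosome, since the approach cannot work without one.
2. Obtain controls of the same stage, sexed independently, for example by their gonads.
3. Remove the Malpighian tubules, give them a short fixation in Carnoy fixative, and stain with 1.5% lactic acetic orcein.
4. Examine many nuclei per animal. A recurring body means female even when it is small. Adult females may show several fragments.
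5. Call a negative male only if the control females reliably show the body. Otherwise, mark it undetermined.
6. If you have to use old larvae, look for testes or ovaries while they are open, or rear them and sex the pupae or adults.

For N animals, of which F are female and U undetermined, report a female fraction between F/N and (F+U)/N. Keep the undetermined animals in N, because the males are among them.

For a single estimate, score known females of that stage blind and call the proportion detected s. Provided known males never score positive, use F/(N × s). This adjusts the total without identifying any individual negative. Rely on the controls to judge your scoring, because a result near 1:1 does not show that it was correct.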